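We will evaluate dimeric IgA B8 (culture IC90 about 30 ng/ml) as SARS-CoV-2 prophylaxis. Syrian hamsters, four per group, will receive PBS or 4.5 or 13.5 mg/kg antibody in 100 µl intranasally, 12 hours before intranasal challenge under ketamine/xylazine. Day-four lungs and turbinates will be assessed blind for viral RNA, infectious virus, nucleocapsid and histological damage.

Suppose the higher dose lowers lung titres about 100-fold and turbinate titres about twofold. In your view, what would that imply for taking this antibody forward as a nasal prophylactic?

Intranasal antibody protects by neutralising virus on the surfaces it coats. In a hamster, 100 µl wets the nose and also runs into the lungs, so both sites are dosed. For a roughly 100 g animal, the higher dose is about 1.35 mg at 13.5 mg/ml, some 450,000 times the culture IC90.

Could drainage and mucociliary clearance make a challenge 12 hours later an unfair test? Most of the nasal dose will certainly be lost, but even one ten-thousandth of the starting concentration would be roughly 45 times the IC90. That margin doesn't guarantee enough antibody on every nasal surface. However, a practical prophylactic must last between doses, and 12 hours already corresponds to twice-daily use. If so large a dose cannot cover that interval, that is a failing of the preparation, and the development decision is the same.

The result would therefore indicate substantial lung protection with little or no nasal protection. A 100-fold fall in lung titre is persuasive if it is consistent across animals and accompanied by less antigen and damage. A twofold turbinate difference, with four animals per group, is within ordinary variation and would leave abundant virus even if real.

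I would not advance this preparation as a way to prevent nasal infection, or expect it to block transmission. It could still merit development for limiting lung disease.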